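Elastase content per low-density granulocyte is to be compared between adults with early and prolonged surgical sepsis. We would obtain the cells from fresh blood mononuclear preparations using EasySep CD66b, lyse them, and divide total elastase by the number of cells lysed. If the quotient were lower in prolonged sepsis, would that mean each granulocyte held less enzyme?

In adult surgical sepsis, this product contains CD66b-low CD14⁺ monocytic cells besides CD66b-high granulocytes. With monocytic fraction f and per-cell contents M for monocytic cells and G for granulocytes, the quotient equals fM + (1 − f)G. Because M is small for elastase, raising f lowers the quotient even when G stays constant.

Measure f in both groups by staining products for CD14 and CD66b. If it could explain the difference, report elastase per mixed cell. To obtain G, first try sorting CD66b-high CD14⁻ cells, recheck composition, recovery and activation, and then assay them.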